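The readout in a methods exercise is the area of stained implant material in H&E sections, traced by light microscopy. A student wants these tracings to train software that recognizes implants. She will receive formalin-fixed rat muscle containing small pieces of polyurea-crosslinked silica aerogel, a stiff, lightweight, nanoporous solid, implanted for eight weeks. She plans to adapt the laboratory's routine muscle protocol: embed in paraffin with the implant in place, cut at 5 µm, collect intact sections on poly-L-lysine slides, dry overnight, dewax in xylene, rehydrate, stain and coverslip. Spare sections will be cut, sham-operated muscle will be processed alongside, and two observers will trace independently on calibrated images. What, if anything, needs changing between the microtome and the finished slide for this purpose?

The tracings need the implant material itself to be on the finished slide. An outline of where it used to be would teach the software to recognize holes.

A stiff solid could shatter at the blade, but she is collecting intact sections and cutting spares, so I can start from a section that contains implant. Would the reagents dissolve it? Silica and crosslinked polyurea should withstand brief exposure to xylene, alcohols and H&E solutions. Would it be visible? I expect a porous solid with polar groups and adsorbed protein to take up some dye, and poor contrast would be obvious on the first slide.

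What holds it in place, though? At collection, wax supports both muscle and aerogel. Muscle flattens and dries into close contact with the poly-L-lysine. A stiff, porous wafer may touch the glass at few points, and I can't assume its polymer-coated surface binds as tissue does. Its pores are far too small for cells to enter, so even after eight weeks I expect a surrounding capsule with little anchoring ingrowth. Once xylene removes the wax, the wafer could lift off in any bath, wholly or in fragments, leaving perfectly good muscle behind.

Nothing planned rules that out. Spare sections would face the same treatment, sham muscle contains no implant, and two observers could agree closely on an incomplete remnant. Partial loss worries me most because it would produce believable but wrong training labels.

The support has to be in place before the wax goes, so I would replace poly-L-lysine mounting with tape transfer onto slides carrying a cured, solvent-resistant adhesive. Since retention is still untested, I would first photograph a few spare sections before dewaxing and again after coverslipping, and stain the full set once the implant outlines match.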